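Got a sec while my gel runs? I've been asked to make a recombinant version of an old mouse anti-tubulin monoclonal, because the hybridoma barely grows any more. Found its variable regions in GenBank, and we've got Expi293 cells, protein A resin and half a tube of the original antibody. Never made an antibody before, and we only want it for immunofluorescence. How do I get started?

Order two expression plasmids, with VH on a mouse IgG2a constant region and VL on mouse kappa (assuming the original is kappa). Each needs a CMV promoter, Kozak sequence and signal peptide. IgG2a binds protein A well and works with general anti-mouse secondaries, though rabbit constant regions are handier for co-staining with mouse antibodies.

First, run both entries through IgBLAST to check that they are complete and productive, and that the light chain isn't the aberrant kappa from the myeloma partner. Freeze hybridoma cells and a pellet now. I'd have the variable regions sequenced from that pellet before ordering, since old entries can contain errors that look plausible.

Transfect 30 mL of Expi293 at 3 million cells per mL with 30 µg total DNA, split equally between the plasmids. Harvest after five to six days, bind the clarified medium to protein A, wash with PBS and elute with 0.1 M glycine, pH 3, into a tenth volume of 1 M Tris, pH 8.5. Exchange into PBS.

Titrate from about 0.5 to 5 µg/mL on fixed cells beside the original, saving that tube for comparisons. Try the supernatant before purifying, as it's often all you need for immunofluorescence. If you get IgG but no staining, suspect the variable sequences first.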